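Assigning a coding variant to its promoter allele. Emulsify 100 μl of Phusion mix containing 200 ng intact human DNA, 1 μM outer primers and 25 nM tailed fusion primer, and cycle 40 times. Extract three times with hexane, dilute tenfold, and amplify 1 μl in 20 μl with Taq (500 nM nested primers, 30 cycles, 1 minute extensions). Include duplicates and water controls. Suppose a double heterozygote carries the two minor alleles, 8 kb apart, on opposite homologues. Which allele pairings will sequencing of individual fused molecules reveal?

Once the emulsion is broken, any new fusion can join sequences from different chromosomes, so the carry-over is worth calculating. Your 200 ng contains roughly 60,000 haploid genomes, and a thousandth of the reaction enters the second PCR. That is about 60 copies of each locus, with fusion primer at about 0.125 nM against 500 nM nested primers. Even if only 10,000 droplets each made a thousand fusions, you would transfer about 10,000 finished molecules that amplify immediately. The genomic copies must first build a fusion using a scarce primer, and one-minute Taq extensions will not efficiently span the native 8 kb. Unfused amplicons are more numerous, but they also start too dilute to join efficiently. These routes could dominate only if emulsion fusion had largely failed.

Linkage within the emulsion should also hold. Intact DNA preparations usually have fragments of tens of kilobases, so most molecules will carry both sites. With droplets a few micrometres across, there are roughly a billion compartments, making shared occupancy rare. Breakage therefore mainly reduces yield.

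The likeliest source of discordant molecules is template switching late in the Taq reaction, when abundant products and incomplete strands can anneal. For a short fusion, I would roughly expect a few percent, perhaps more after a long plateau. It would have to approach half of the molecules to erase the phase, and you can reduce it by using fewer cycles.

Sequencing should reveal two predominant pairings in roughly equal numbers: minor promoter with major coding allele, and major promoter with minor coding allele. Occasional minor–minor or major–major molecules will be artefacts. A few dozen molecules should comfortably assign the coding variant to the major promoter allele.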